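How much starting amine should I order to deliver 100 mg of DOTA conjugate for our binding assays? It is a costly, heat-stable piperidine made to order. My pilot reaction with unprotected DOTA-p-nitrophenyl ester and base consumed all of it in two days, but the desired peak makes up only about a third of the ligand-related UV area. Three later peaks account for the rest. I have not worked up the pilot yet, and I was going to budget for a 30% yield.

That budget could make you overorder, because the later peaks may be convertible into product. Check whether they exceed its mass by one, two and three increments of 121.02, indicating extra p-nitrophenyl groups on the chelator. If so, stir the pilot, with its base still present, at 70 °C for around 3 hours. Verify their conversion by LC-MS, then purify. Base the order on that isolated yield, since nitrophenyl absorbance distorts crude areas. Divide the moles of conjugate required by the fractional yield, add a margin, and include the same heating step at full scale.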